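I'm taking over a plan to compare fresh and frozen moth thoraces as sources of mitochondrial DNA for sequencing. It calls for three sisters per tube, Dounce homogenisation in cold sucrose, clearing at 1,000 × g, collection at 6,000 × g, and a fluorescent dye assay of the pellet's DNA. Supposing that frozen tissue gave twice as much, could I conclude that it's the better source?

The only thing making this DNA "mitochondrial" is the step at which it comes down. Whenever a total is measured within one separation window, everything in that window gets added to the intended substance. It happens with the protein LC3B, whose lipid-attached form can share a gel band with a soluble intermediate, inflating the apparent product.

My dye would sum nuclear and mitochondrial DNA in just that way. If freezing damaged nuclei, which is only my guess, a doubled yield could mean a dirtier sample, and I'd recommend the worse material.

So I couldn't conclude it. Moth thorax retains substantial nuclear DNA in its 1,000 × g supernatant, for reasons still untested, and the 6,000 × g pellet isn't enriched for mitochondrial DNA at all. I'll use that spin to remove nuclear material, and collect from the remaining liquid at 13,000 × g, with every spin lasting 10 minutes at 4 °C. I'll assay a mitochondrial and a single-copy nuclear gene in both pellets and the homogenate, adjusting the middle force if separation is poor. Then I'll rank fresh and frozen tissue by enrichment in the final pellet, provided that each yields enough for a library.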